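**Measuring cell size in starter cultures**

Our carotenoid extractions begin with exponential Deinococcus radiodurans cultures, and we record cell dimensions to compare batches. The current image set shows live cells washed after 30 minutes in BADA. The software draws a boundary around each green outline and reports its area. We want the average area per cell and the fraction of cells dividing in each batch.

1. Do not treat each green outline as one cell. This pulse labels the outer wall of live D. radiodurans but leaves even growing septa essentially dark. Two sisters can merge into one object, roughly doubling its apparent area and hiding the division.
2. Prepare fresh samples with a membrane counterstain. Incubate at 30 °C in about 30 µM BADA, add 15 µM Nile Red at 15 minutes, and wash at 30 minutes. Nile Red crosses membranes and reveals all septa.
3. View the channels separately right away, because the weaker red signal can disappear in overlays. Verify that septa lack green, since the pattern has had little testing and faint labeling is possible.
4. Draw cell boundaries and score septa in red. Divide the number of cells with an ingrowing septum by the total to obtain the dividing fraction.
5. If batches differ and you need to locate the extra growth, image matching stages again after one dye-free doubling. As long as BADA remains in place, green wall tracks the original periphery and exposed red-only wall tracks the old septum, so lengthening shows where expansion occurred.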